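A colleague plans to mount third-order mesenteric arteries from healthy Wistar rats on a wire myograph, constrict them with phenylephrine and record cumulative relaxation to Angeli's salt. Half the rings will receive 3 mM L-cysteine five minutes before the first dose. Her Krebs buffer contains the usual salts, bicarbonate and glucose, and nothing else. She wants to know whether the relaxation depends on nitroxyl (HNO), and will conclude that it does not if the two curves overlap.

The buffer needs changing before she starts. In healthy rat mesenteric arteries in Krebs without a metal chelator, 3 mM cysteine fails to inhibit relaxation to Angeli's salt, even when added only five minutes earlier. The rings still relax almost fully, so nothing on the trace would warn her that the test was missing a known HNO donor. Including EDTA restores the inhibition. Trace metals are the likely cause, although the mechanism has not been demonstrated.

I recommend the following procedure.

1. Make up the Krebs with EDTA and use it for every ring, including controls. The concentration required is not established, so begin with the conventional 26 µM or so and be prepared to adjust it.
2. Pair rings from each rat and constrict them to comparable tone.
3. Give one ring 3 mM cysteine and its partner vehicle, five minutes before dosing.
4. Record full Angeli's salt curves, expressing relaxation as a percentage of the induced tone.
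5. Fit both the maximum and the pEC50, which is the negative logarithm of the molar concentration giving half-maximal relaxation. Count a fall in either as inhibition. Reading only the top dose could miss a rightward shift.
6. If neither falls, treat the assay as unable to detect HNO under those conditions, and revisit the EDTA concentration before relying on it.

She should describe inhibition as support for HNO involvement. It falls short of proof because cysteine also inhibits relaxation to sulfide donors in these arteries, even with EDTA present.

Nor should she borrow a positive control from another group of animals to justify her original recipe. Cysteine does inhibit Angeli's salt in diabetic rat mesenteric arteries in the very buffer in which it fails in healthy ones.

With EDTA in every bath and both curve parameters in the analysis, she should go ahead.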